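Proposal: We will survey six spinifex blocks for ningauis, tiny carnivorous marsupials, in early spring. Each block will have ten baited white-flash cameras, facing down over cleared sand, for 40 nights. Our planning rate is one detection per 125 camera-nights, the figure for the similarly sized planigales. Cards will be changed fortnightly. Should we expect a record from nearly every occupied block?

Review: Your rate gives about 96% per block, but it describes a different subject from the one you are forecasting. Predictions transferred in this way make the newcomer resemble the source, because nothing in the arithmetic allows it to differ. Microscopists meet this when they choose laser power from the brightness of purified StayGold monomers. In zebrafish embryos these fluorescent proteins fall short of that promise, for unknown reasons, and images come out underexposed.

Your forecast gives ningauis a planigale's readiness to walk under a camera. If they are more reluctant, you will map occupied blocks as empty.

A setup that suits planigales can largely miss a relative. Julia Creek dunnarts can appear on it only about a tenth as often per night as in box traps. Other teams' results are mixed, and ningauis may photograph well, so I cannot give you an expected result without their own rate. Please alternate cameras and live traps on grids known to hold ningauis, taking up camera bait while trapping. Count events separated by ten minutes, divide by working nights, and recalculate the chance per block for each method. Report that chance beside every blank, however many other species appear.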